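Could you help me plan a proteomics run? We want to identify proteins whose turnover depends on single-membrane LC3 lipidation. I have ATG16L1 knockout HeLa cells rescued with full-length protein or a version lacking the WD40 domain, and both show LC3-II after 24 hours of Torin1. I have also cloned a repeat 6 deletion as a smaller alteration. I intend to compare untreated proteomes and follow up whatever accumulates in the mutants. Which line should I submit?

Make a K490A line before submitting anything. It should impair single-membrane lipidation while sparing Torin1-induced lipidation, whereas either deletion could fill your hit list with ordinary autophagy substrates.

The repeat 6 construct is the more damaging one. Seven repeats form a closed propeller, and removing one essentially abolishes both kinds of lipidation. It can even prevent FIP200 binding with the binding site still present. Whole-domain removal permits canonical lipidation, but it can delay induction by hours and leave basal degradation near knockout levels. Your 24-hour blot cannot exclude either defect. The evidence is narrow, and other groups find whole-domain removal largely harmless, so test your lines in this order.

1. Establish stable, expression-matched full-length, K490A and WD40-free lines alongside the knockout. Check the full-length rescue against parental cells, because overexpression can inhibit autophagy.
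2. Measure basal turnover, which matters most for untreated proteomes. Label with azidohomoalanine for 18 hours, chase for two hours to clear short-lived proteins, and read the remaining label 12 hours later. More label means less degradation. Compare untreated lines directly, since setting each line's own control to one would hide the defect.
3. Collect starvation and Torin1 samples at 0, 1, 3, 6 and 12 hours, plus 24 hours for Torin1, and blot for LC3 and p62. Calculate flux by subtracting loading-normalized LC3-II without bafilomycin from that with it. Early samples uncover lag, and late ones separate slow lines from inactive ones.
4. Investigate any defect by co-immunoprecipitating FIP200, WIPI2 and ATG5 before and after induction. Weak FIP200 or WIPI2 binding with normal ATG5 binding points to faulty recruitment.
5. If K490A passes these checks and shows impaired single-membrane lipidation, submit it with the full-length and knockout lines. Prioritize proteins that accumulate in K490A, then confirm that their degradation actually slows.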